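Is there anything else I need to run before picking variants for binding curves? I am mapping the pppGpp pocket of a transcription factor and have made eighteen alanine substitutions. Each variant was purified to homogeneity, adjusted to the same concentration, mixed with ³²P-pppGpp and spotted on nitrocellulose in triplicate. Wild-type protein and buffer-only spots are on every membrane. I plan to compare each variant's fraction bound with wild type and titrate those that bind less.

Your plan is fine as it stands.

An additional full pass with 100 µM unlabeled GTP is worth considering when people search overexpression lysates for unknown binders. There, host GTP-binding proteins capture the probe, and overexpressed ones can broaden the plate distribution enough to hide a selective binder below a Z-score cutoff. Competing away that signal can expose it.

Your proteins are purified, so each reaction contains only the variant you mean to measure. There are no other GTP-binding proteins to suppress, and adding GTP would not uncover anything masked by them.

Calculate fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal. Check that buffer alone gives a value near zero, compare the triplicates with wild type, and run your curves on the weakened variants. Use a protein concentration below saturation for the initial comparison, or modest losses of affinity may not show. Before assigning a residue to the pocket, also check that its variant still folds properly.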